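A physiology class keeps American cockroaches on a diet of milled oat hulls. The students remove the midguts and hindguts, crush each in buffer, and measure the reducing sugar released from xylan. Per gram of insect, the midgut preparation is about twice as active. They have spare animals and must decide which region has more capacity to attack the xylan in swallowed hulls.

Readings like these come from two enzyme pools mixed by crushing, one in the gut tissue and one among the food.

**1. Why might the higher reading identify the wrong region?**

Midgut hulls are enclosed by the peritrophic membrane, so wall enzymes probably meet only soluble fragments. If most midgut activity belongs to the wall and most hindgut activity to the contents, crushing selectively flatters the midgut.

**2. What should the students measure instead?**

They should slit each region and any peritrophic membrane in cold buffer, gently rinse out all contents, and disrupt contents and wall separately. Both the supernatant and a mild detergent extract of the washed pellet need assaying at the region's pH, with blanks. Each rate is scaled to its full extract volume and divided by body mass. The summed luminal values are then compared.

**3. When would the answer change?**

Luminal activity equals total activity times luminal share. A twofold midgut lead therefore reverses if its share is less than half the hindgut's. Shares vary among species and are sparsely documented, so the class must measure them.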